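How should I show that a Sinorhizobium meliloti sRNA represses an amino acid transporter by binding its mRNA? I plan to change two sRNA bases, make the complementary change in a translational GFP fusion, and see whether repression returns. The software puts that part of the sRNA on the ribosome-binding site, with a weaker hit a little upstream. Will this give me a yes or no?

Your two hits use the same sRNA bases, so a negative result could mislead you. With one plasmid-expressed E. coli OxyS mutant, compensating either nusG site alone fails and leaves some wild-type repression, while changing both switches specificity. Probably both sites pair. Your pair may differ, so try the top site first. If rescue fails and the mutant sRNA accumulates, test unaltered, both single-site and combined reporters with empty vector, wild-type and mutant sRNA. Accept direct pairing if an altered reporter responds only to the mutant and the unaltered one only to wild-type.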